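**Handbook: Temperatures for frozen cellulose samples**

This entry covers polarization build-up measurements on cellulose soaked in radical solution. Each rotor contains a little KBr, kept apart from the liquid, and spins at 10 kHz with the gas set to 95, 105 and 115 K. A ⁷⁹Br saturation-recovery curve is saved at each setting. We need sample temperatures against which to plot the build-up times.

1. Note the temperature range. Near room temperature, KBr T1 changes by only about 0.5% per kelvin and can misstate spans, which calls for the bromine shift and an independent thermometer. These runs are near 100 K, well inside the calibrated 20–296 K range, where T1 is about five times as sensitive. Use T1 as usual.

2. Fit each recovery curve, making sure that the longest delays reach about five times T1, because a poorly defined plateau biases the fit. Expect a T1 of about 0.7 s at 100 K.

3. Solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, using seconds and kelvin. A 2% error costs less than 1 K here. Methanol would add nothing, since its calibration stops near 180 K.

4. Repeat one curve under the same spinning, gas flow and microwave power. Experience with KBr differs among laboratories, and this checks that your own reading has settled.

5. Plot build-up times against these temperatures, because the gas sensor misses heating within the rotor.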